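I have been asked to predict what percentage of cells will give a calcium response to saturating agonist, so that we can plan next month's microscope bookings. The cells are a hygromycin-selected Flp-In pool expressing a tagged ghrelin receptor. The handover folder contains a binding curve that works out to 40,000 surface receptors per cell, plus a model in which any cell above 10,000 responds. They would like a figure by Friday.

First I need the distribution, from chilled live-cell staining against parental cells. One integration site and hygromycin resistance don't guarantee even expression; depending on the receptor, cells can run from undetectable to very bright. A narrow curve predicts nearly 100% responders, but if half lack receptor, the ceiling is 50%.

Meanwhile, I'll stress-test negative fractions f of 0, 0.25 and 0.5, giving lognormal expressers a mean of 40,000/(1 − f) and coefficients of variation from 0.35 to 1.5. I'll count cells above 10,000 in each and report the range until staining settles it.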